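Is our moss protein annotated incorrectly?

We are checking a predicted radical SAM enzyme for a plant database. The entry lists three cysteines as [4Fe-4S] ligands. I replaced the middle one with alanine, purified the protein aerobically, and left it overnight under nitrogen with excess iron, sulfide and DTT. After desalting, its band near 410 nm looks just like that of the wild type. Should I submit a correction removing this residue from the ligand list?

The overnight incubation with excess iron and sulfide is what catches my eye, because your only spectrum comes after it. Those conditions can put a cluster into a damaged site that would hold it poorly in cells or air. A protein missing a real ligand can therefore give the trace you describe.

Prepare both proteins again, keeping their time in air equal, and scan them as soon as they leave the column. Normalize A410 to A280, then express the variant as a fraction of wild type. Reconstitute them identically, desalt, and rescan at equal concentrations. A weakened site might read around half at first and nearly normal afterward.

To test the annotation itself, replace the three cysteines individually, in every pair and all together. Increasing loss across that series supports their role, provided the proteins still fold. The reconstituted triple shows how much color comes from nonspecifically bound material. Use iron and sulfide analysis and EPR to establish cluster type.

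Evidence for this tolerance comes from few proteins, so yours may behave differently. Leave the entry alone until these checks are done.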